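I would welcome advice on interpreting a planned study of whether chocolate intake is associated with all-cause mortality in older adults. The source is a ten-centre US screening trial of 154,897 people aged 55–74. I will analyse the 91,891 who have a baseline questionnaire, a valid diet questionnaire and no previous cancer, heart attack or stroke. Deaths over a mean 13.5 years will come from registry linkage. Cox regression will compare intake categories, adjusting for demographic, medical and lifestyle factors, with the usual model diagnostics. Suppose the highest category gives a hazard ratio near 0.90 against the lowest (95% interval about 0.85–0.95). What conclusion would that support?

Cox regression compares death rates among the people analysed. Losing about 40% of the trial sounds serious, but differences between those kept and those removed do not themselves distort that comparison. Inclusion would have to depend jointly on chocolate intake and mortality risk, beyond your covariates. Your criteria precede the deaths counted, questionnaire completion is unlikely to depend much on chocolate, and excluding prior disease reduces bias from illness changing diet. The exclusions mainly define whom the result describes.

You could conclude that, among older US screening participants without those diseases, the highest intake is associated with roughly 10% lower mortality hazard than the lowest (interval 5–15%), a modest observational association that does not establish causation.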